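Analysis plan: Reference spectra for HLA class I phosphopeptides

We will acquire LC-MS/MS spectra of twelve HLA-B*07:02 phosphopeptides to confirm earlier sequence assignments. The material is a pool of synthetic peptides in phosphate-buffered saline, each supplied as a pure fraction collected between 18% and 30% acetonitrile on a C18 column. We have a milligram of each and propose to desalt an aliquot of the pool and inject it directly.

Ordinary C18 desalting will be used. Hydrophilic interaction cleanup is valuable when scarce HLA peptides are immunopurified from lysates. Those eluates contain hydrophilic peptides that C18 may miss, along with detergents and polymers that it carries into the electrospray. Our peptides are synthetic and were purified by retention on C18. They are already known to bind, and only buffer salts need removing.

We will wet a C18 tip with acetonitrile and equilibrate it with 0.1% trifluoroacetic acid. The acidified aliquot will be loaded, washed with the same aqueous acid, and eluted in 50% acetonitrile containing 0.1% trifluoroacetic acid. There is no β2-microglobulin to exclude by weakening the elution. After drying, the peptides will be dissolved in 0.1% formic acid for injection.

The pool contains no cellular DNA and needs no iron enrichment, so neither nuclease nor esterification is required. We will confirm that all twelve precursors appear, then compare their fragments with the earlier spectra, allowing for any derivatization of the original samples.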